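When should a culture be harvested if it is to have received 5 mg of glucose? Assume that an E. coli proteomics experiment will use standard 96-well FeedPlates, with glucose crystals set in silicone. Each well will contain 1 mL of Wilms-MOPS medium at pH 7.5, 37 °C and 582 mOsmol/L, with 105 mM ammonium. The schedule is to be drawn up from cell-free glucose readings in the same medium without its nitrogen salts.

Glucose appears as a quick burst, m0, followed by release at a steady rate, v. Thus m = v × t + m0, and a target mass M is reached at t = (M − m0)/v.

Halving v therefore doubles the wait. In these plates, with cell-free Wilms-MOPS at pH 7.5 and 37 °C, ammonium above roughly 20 mM does about halve measurable delivery. Nitrogen-free readings would schedule the harvest far too early.

For the stated conditions, the reference values are v = 0.0933 mg/h and m0 = 0.901 mg. They give t = (5 − 0.901)/0.0933, or about 44 hours. The target is safely below saturation at 13 mg. These constants do not transfer to “high release ++” silicone, which has a larger burst and is nearly insensitive to ammonium, pH and osmolality in this medium.

To obtain your own constants, incubate complete cell-free medium, assay three separate wells per time point, correct for evaporation and fit the line. It describes supply, leaving exact consumption uncertain. Book the harvest for about 44 hours, and set the final time from your fit.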